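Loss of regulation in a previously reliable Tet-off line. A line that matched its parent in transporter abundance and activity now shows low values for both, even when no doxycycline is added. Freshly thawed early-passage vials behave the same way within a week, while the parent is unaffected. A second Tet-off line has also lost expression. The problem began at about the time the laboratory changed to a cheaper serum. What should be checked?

Check the new serum for tetracycline contamination first. Traces can repress Tet-off expression, which would explain both lines, the thawed vials and the unaffected parent.

1. Grow cells side by side in the new serum and in the old lot or certified tetracycline-free serum, each with and without doxycycline. Recovery only in clean serum without doxycycline would confirm the diagnosis.
2. Wash well, replate and change the medium again after several hours, since tetracyclines linger. Measure transporter mRNA at two to three days, and protein and activity at about a week.
3. If expression stays low, replace shared media and supplements in case of doxycycline carryover, then check tTA expression and mycoplasma.

Once confirmed, restart from an early vial in clean serum, reserve that lot and repeat experiments done since the switch.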